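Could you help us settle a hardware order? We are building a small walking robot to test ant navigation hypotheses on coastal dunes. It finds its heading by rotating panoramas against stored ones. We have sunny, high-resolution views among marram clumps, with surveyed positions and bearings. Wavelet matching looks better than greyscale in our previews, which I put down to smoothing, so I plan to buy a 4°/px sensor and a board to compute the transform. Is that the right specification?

Wavelet details turn an even sky into zeros, whereas greyscale retains its enormous contrast with the grass. That contrast probably makes greyscale align the nearest clumps, which shift most as the robot moves. Your preview may therefore show a benefit that a simple threshold could supply. Settle that before ordering.

1. Convert your views to greyscale and choose a sky threshold from the histogram. Inspect the masks carefully, because sunlit sand must not be selected.
2. Write zero into the sky pixels of stored and current views, preserving all other values. Check that this lessens the contrast with the terrain, especially where bare dune meets sky. This is the benchmark the board has to beat. Keep raw greyscale in the table as well.
3. Prepare both pixel versions, Canny edges and first-level vertical Haar magnitudes at 0.5, 1, 2 and 4°/px. Add horizontal details at the coarse end.
4. For each combination, find the sideways distance at which 10% of locations have heading errors above 22.5°. See whether the order survives other error limits.
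5. Collect views with 5° and 10° of pitch and roll, and with an obstruction, and rescore. Wavelets may cope best with strong pitch. Masked pixels may tolerate roll but suffer from obstruction, while coarse edges can lose most of their range under slight pitch.
6. Add up wavelet magnitudes within each column to see whether near or distant plants dominate.

I would not count on smoothing. Expect wavelets to help through fine detail in distant vegetation, which a 4°/px sensor would blur away. Even at 1°/px, masked pixels can equal edges and surpass wavelets.

Buy the board only if wavelets beat masked pixels at the resolution and tilts you will actually use, and budget for a finer sensor in that case. These expectations come from narrow simulation evidence, so confirm your choice along complete dune routes.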